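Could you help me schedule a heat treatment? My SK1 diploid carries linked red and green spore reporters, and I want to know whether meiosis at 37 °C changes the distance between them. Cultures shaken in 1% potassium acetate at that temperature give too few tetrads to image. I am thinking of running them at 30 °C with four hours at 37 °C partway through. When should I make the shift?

Try continuous 37 °C on plates before any pulse, which would answer a different question. The heat limit depends on culture method: expect most SK1 cells to sporulate on agar where very few do in liquid.

Pellet 5 mL of overnight YPD culture, add 450 µL sterile water, and spread 150 µL on 2% agar containing 1% potassium acetate, 0.1% yeast extract and 0.05% glucose. Incubate for ten days, plating your 30 °C controls identically. Plates do not rescue every strain, so confirm your tetrad yield, then check that both colors segregate 2:2.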